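An adrenal tumour culture with no organoids in its gel dome is easily written off as a failure. Yet pheochromocytoma cells migrate, and their organoids form outside the gel. Harvesting only the dome misses them.

Hospital statistics can mislead similarly. A country that bills emergency department deaths as outpatient visits drops them from its inpatient heart attack records, and so looks safer. In both cases, where something ends up decides whether it is counted.

Exercise.

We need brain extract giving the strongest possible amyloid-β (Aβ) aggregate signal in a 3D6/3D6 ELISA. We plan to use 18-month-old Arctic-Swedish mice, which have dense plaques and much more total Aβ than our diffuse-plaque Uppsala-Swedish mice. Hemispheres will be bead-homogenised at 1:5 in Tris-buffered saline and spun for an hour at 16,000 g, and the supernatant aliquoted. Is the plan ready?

Solution. The source was chosen for its total content, but only one fraction will be kept. When sources distribute their material differently, the richest can yield the least.

The supernatant corresponds to the dome or the inpatient register, and the pellet to everything outside. Dense plaque cores should mostly sediment, whereas diffuse plaques probably break into fragments that stay suspended. The plan would therefore pass over the better source. Unlike missing deaths, the pellet needn't be restored, since we want a strong extract and not a census.

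Choose by plaque compactness and spin force together. At 16,000 g, aged Uppsala-Swedish brain gives the higher signal despite having less total Aβ. At 100,000 g it gives the lower, so its strength is no evidence of small oligomers. Switch to Uppsala-Swedish, spin part of a pilot supernatant at 100,000 g, and assay both parts in dilution series. If much of the signal sediments, avoid further clarification and mix while aliquoting.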